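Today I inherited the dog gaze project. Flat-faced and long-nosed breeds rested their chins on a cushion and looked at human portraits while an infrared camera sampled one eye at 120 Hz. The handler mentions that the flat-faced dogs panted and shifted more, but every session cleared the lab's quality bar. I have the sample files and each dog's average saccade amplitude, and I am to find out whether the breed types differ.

Most people would compare the averages straight away, since every session passed. But I expect panting to interrupt tracking, and even sparse gaps can chop large saccades into small ones. Panting comes with the breed, yet the chopping would still be the camera's doing.

I will calculate percent invalid samples per dog, add it as a continuous slope to `amplitude ~ breed_type + age + sex`, and report both fits with intervals, checking that losses overlap. I don't know how much this matters in dogs. If the difference fades, I can only say it is entangled with recording quality.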